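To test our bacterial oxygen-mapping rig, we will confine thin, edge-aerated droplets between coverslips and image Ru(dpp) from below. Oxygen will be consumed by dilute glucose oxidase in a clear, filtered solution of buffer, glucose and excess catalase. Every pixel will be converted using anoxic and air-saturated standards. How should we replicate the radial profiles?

Peroxide accumulation is the obvious concern, but the catalase covers it.

Converting every pixel assumes that the sample's own optics hold steady. That fails in tissue-matrix gels, whose native glow fades during crosslinking and hides the reaction. It also fails in dense E. coli droplets, where anoxic cells sink and dim the dye, mimicking oxygen, so the core needs masking in every frame. But that requires particles that can settle, and your oxygen consumer is dissolved. Whole profiles can therefore serve as replicates.

1. Prepare three independent mixtures, with several equally sized droplets from each.
2. Subtract background, normalise to the air-saturated signal and convert every pixel, including the centre.
3. Average by distance from the edge, and report the variation between mixtures.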